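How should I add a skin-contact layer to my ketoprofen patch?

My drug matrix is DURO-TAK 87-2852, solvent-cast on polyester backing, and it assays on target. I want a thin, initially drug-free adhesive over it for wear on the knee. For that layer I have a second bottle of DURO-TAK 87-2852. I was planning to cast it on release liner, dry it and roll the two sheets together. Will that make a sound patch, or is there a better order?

Dry each sheet thoroughly on its own, then roll the adhesive faces together under firm, even pressure. Your plan is the standard one, and it suits these materials.

Lamination causes trouble when a separately cured silicone gel is laid on acrylic. Those layers bond poorly, so the gel can remain on the skin, and the remedy is to cure liquid silicone directly on the dried matrix. Both of your layers are the same pressure-sensitive acrylic, which bonds readily to itself. Casting the second directly on the first would only put solvent back into the matrix and could redistribute the drug.

1. Cast the plain adhesive on a siliconized release liner, slightly wider than the drug sheet.
2. Let the solvent flash off under ventilation, then oven-dry according to the supplier's guidance. Check that both sheets meet your residual solvent limit, because solvent escapes slowly once they are joined.
3. Punch and weigh discs. Subtract the mass of bare liner and divide by the area to confirm the coat weight.
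4. Let the sheets cool, uncover the matrix and keep both adhesive faces free of dust.
5. Bring them together from one edge under the roller, pushing the air out ahead of it. Leave the casting liner on as the patch's protective liner.
6. Rest the laminate overnight so that contact can develop, then cut your patches.
7. Press a few onto a test panel and pull them off. They should lift in one piece. If they do not, look for trapped air, contamination or incomplete drying.
8. Measure drug content and release, both fresh and after storage.

Expect ketoprofen to diffuse into the plain layer over time, so any initial delay in release may shrink as the patches age.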